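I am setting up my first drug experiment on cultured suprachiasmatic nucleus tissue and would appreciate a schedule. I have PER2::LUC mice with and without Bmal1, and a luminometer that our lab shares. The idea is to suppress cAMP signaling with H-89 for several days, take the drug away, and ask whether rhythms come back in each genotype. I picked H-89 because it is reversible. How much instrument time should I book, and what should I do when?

Book about four weeks, because you should allow for two washouts with recording after each. Following days of H-89, slices without Bmal1 mostly stay arrhythmic after the first and restart after the second. Wild types come back at once. Neither their recovery nor the drug's reversibility tells you that the mutants have had an adequate chance, and stopping early would make a temporary effect look permanent.

1. Begin with roughly seven days of untreated recording, and note the peak spacing of every slice.
2. Assign drug and vehicle groups in both genotypes. Reserve extra treated mutants that will go into fresh H-89 whenever the others are washed, which tests whether handling is enough to restart them.
3. Apply 10 µM H-89 or vehicle for your chosen treatment period.
4. For the first washout, place each insert in a clean dish with 1.2 mL of prewarmed, drug-free medium containing 0.1 mM luciferin. Seal it and return it to 36 °C.
5. Collect three to seven days of data, spanning several of the slice's slowest baseline cycles. Keep the mutants even if they look flat.
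6. Perform the same transfer again for all groups, then collect at least seven more days. Extra rinsing on the first day is an untested substitute, so do not rely on it.
7. Detrend the traces and score recovery as recurring peaks with spacing comparable to baseline. Mutant intervals average around 18 hours and scatter widely, so a strict 24-hour filter would reject real rhythms. Brightness or one post-transfer peak does not count.
8. Give the proportion recovered at each washout. Leave viability tests and claims of lasting suppression until the end.

It is unclear whether the second change removes residual drug or supplies a needed stimulus. The supporting evidence is slight and the best gap is unknown, so use your first batch to check the schedule.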